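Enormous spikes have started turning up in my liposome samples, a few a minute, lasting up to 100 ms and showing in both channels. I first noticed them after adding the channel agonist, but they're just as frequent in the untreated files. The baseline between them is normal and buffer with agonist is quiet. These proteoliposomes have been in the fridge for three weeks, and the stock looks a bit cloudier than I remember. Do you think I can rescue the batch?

Possibly for pilot work, but I'd make a fresh batch for final data. The spikes and cloudiness point to vesicles that have aggregated or fused in storage, and your controls clear the agonist.

Spin an aliquot at about 10,000 g for 10 minutes at 4 °C and measure the supernatant. If spikes persist, try 11 passes through a membrane of your original pore size, accepting some protein loss. Avoid sonication, which can damage the channel.

If normal bursts remain and the agonist response matches your early files, the aliquot is usable. Otherwise, start again, and use the next batch within about a week.

Your existing recordings are probably salvageable too. Cut out each spike with a small margin, using the same rule for treated and untreated files.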